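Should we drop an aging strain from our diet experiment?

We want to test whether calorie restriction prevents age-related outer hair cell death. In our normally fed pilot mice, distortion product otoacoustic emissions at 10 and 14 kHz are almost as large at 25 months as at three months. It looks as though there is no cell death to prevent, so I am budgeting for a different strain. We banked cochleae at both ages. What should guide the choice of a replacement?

Examine those cochleae before switching. Aging mice can produce nearly normal emissions with half or more of the corresponding outer hair cells gone, so you may have plenty of loss to prevent. This is not established for every strain.

Stain whole mounts with phalloidin and a hair cell marker, and count outer hair cells per 100 micrometers at matched positions along the cochlea. Include the apex, where well-hearing mice can lose cells first. Survival is 100 × old density / mean young density. If loss is substantial, keep the strain and make regional counts your primary endpoint.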